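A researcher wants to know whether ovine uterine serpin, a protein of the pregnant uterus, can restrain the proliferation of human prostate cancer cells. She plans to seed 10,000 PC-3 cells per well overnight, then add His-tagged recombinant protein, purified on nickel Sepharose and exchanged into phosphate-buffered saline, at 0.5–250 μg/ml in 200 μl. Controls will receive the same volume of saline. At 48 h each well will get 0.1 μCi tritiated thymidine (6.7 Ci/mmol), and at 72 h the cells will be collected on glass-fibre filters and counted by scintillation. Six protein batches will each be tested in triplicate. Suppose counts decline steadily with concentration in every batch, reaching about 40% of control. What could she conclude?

The thymidine is present only as a tracer. At 6.7 Ci/mmol, 0.1 μCi is about 15 pmol, or roughly 75 nM in the well. To be counted, it must enter through nucleoside transporters, be phosphorylated and be built into DNA, which the filter retains. In principle, then, something that blocked uptake could lower the counts while the cells went on dividing with thymidine nucleotides they made themselves.

For that to explain this result, the serpin would have to cut thymidine entry by more than half and keep it down throughout a 24-hour labelling period. The familiar transport inhibitors are small molecules, such as dipyridamole, that occupy the transporter, or nucleosides that compete with the label. A serpin is a large secreted protein with no evident reason to do either, and nickel purification followed by buffer exchange should remove free nucleosides. Transport across the membrane is also fast, and at tracer concentrations incorporation is usually governed more by thymidine kinase activity and the number of cells in S phase. Interference with uptake is therefore a remote possibility that gives no good reason to discount the result.

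The design supports the straightforward reading. Equal saline volumes control for dilution of the medium, the response is graded with concentration, and agreement among six batches rules out a single aberrant preparation. The batches should be treated as the independent replicates, with the triplicate wells averaged within each.

She could conclude that recombinant ovine uterine serpin inhibits the proliferation of PC-3 cells in culture in a concentration-dependent manner, reducing DNA synthesis per well between 48 and 72 hours by about 60% at 250 μg/ml, which is roughly 5 μM. That figure reflects both how many cells are present and how actively they are replicating their DNA. Whether the protein acts by arresting the cell cycle or by causing cell loss would be the next question.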